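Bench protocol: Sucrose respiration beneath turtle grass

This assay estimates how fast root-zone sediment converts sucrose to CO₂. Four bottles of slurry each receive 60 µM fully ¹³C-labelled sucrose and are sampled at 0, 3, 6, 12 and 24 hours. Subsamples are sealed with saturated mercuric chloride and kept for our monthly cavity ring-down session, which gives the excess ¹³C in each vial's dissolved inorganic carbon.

1. Put 2 ml of unpoisoned sample at −20 °C immediately whenever you fill a vial. You need this independent record because even heavily poisoned cells may continue making ¹³CO₂ from unused sucrose.
2. Quantify labelled sucrose in the frozen tubes by gas chromatography–mass spectrometry to find its decline since hour zero.
3. Multiply that decline by twelve, the carbons per molecule, to get the most label respiration could have released.
4. Before fitting, remove and report vials whose excess ¹³C overshoots this figure beyond combined measurement error. Keep lower values, since biomass also takes carbon, but remember that slight inflation can go undetected.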